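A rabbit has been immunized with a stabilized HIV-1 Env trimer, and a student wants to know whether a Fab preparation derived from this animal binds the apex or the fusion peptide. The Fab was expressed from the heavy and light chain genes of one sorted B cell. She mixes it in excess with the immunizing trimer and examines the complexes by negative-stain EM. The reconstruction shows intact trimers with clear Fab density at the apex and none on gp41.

The usual approach is to map on the immunizing trimer alone, which can undercount the epitopes recognized by serum. In a polyclonal mixture, some responses, particularly to gp41, may appear only when the Fabs are also mapped on a related trimer. This preparation, however, comes from one B cell and has a single specificity. It contains no minor antibody population for another probe to uncover. The student should therefore dock a trimer model into her reconstruction and assign the Fab to the apex. The matched trimer is sufficient.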